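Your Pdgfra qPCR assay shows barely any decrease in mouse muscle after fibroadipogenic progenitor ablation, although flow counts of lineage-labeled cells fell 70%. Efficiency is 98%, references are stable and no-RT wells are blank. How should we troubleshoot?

My best bet is that unlabeled FAPs have replaced the ones you killed. Your flow count follows only lineage-labeled cells, whereas qPCR also sees those that escaped recombination and then expanded. Your controls give little reason to rework the assay.

Check by gating all live CD31-negative, CD45-negative, integrin alpha 7-negative, Sca-1-positive, PDGFRα-positive cells, then splitting them by label. Your existing files may allow this. Use counting beads and report cells per muscle and per milligram, since infiltrating leukocytes distort percentages and depleted muscle can atrophy. If unlabeled FAPs have filled the gap, harvest within a few days of ablation and, if the driver is inducible, extend tamoxifen dosing.

If total FAPs really are down, the survivors may express more Pdgfra. Run qPCR on equal numbers of sorted FAPs from each group. Check your amplicon position too, because activated FAPs make a truncated transcript through intronic polyadenylation, which upstream primers also detect.

If expression per cell is unchanged, suspect poorer cell recovery from treated muscle, which would exaggerate the loss by flow. Digest both groups side by side and count PDGFRα-positive interstitial cells on laminin-stained sections, which also makes the best fallback validation.

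Next time, use one leg for flow and split the matching muscle from the other between histology and RNA, provided ablation is systemic.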